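Dear colleague,

Just upstream of the plant gene for S-adenosylmethionine decarboxylase's main coding sequence sits a short reading frame that regulates translation. In some transcripts the two are fused. A search that dismisses every fused candidate as a misannotated protein fragment would therefore throw out this well-established regulator.

Something similar befalls people who seek drug pockets with FTMap. They count clusters of simulated probes and apply a threshold learned from soluble proteins. Many true receptor pockets fall short, probably because the probes are drawn elsewhere or divided among neighbouring spots. In either search, an apparent absence may mean only that the real thing failed to fit the template.

That brings me to your plan.

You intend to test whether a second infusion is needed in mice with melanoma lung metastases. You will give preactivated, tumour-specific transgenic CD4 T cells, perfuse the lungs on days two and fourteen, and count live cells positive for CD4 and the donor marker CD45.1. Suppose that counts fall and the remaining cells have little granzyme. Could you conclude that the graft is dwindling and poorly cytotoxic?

You would be inferring disappearance from failure to meet a fixed description, and that confuses what has gone with what merely looks different. Your CD4 requirement does the work of the fusion ban and the probe threshold. It could make a persisting graft appear to fade, and persuade you to replace cells that are still there.

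In this model, activated donors can yield a large CD4-negative population within a week. Those cells have more granzyme and killing activity, though less cytokine co-production, so your gate favours both of your conclusions. Please define donors as live CD45.1-positive singlets, placing the boundary with tumour-bearing mice that received no cells. Then divide unstimulated samples by CD4, and check that the negatives express TCRβ without other lineage markers. Compare counts and granzymes for the whole graft and both subsets on each day before deciding on another infusion.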